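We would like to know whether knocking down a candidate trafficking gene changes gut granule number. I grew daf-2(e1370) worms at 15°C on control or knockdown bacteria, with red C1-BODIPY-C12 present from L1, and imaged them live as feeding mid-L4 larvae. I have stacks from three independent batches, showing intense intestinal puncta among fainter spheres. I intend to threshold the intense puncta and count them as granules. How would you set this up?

Your plan fits these animals. Reading bright objects as gut granules goes wrong in newly formed daf-2 dauers, where the fed dye predominantly shows lipid droplets. Your worms carry daf-2, but they grew at 15°C and were imaged as feeding L4 larvae. At that stage, gut granules label strongly and droplets weakly, so go ahead with the usual count.

1. Check vulval morphology to keep both groups at mid-L4. A knockdown that slows growth could otherwise leave you comparing different ages.

2. Confirm that dye concentration, laser power, gain and slice spacing were the same for both groups. Look for saturation, which can make neighbouring puncta hard to separate.

3. Hide the treatment names and outline the same region in each worm, such as the first two intestinal rings. Cover a similar depth, since signal weakens farther from the coverslip.

4. Subtract background in the same way throughout. On several control stacks, choose a threshold that retains the intense puncta and leaves out the faint spheres, then apply it to both groups in that batch.

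5. Segment in three dimensions so that a granule spanning several slices is counted once. Split touching objects, and inspect some masks against the raw images.

6. Record the count per worm, the volume examined and the intensity of the puncta. Repeat with slightly higher and lower thresholds to see whether the direction of any difference holds.

7. Compare knockdown with control while accounting for batch. Plot individual worms and batch means, and avoid treating each granule as an independent replicate.

8. If the knockdown gives fewer or dimmer puncta, inspect gut granule autofluorescence too, because reduced dye uptake could also lower the count.

Report the measurement as the number of C1-BODIPY-C12-labelled gut granules per intestinal volume in live mid-L4 larvae, and give the growth temperature.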